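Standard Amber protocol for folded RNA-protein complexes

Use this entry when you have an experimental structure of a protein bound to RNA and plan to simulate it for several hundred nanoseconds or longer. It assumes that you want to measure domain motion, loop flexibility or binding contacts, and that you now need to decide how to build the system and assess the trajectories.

1. Use fixed-charge water with matching ions. Polarizable O3P with ff19SB/OL3 disorganizes some proteins within hundreds of nanoseconds, long loops and termini first, which can resemble improved sampling.
2. Include matched ff14SB/OL3 replicas in SPC/E, because even OPC disrupts some intricate RNA folds and the L1 stalk interface in microsecond runs.
3. Compare native protein, interface and RNA tertiary contacts from start to finish, since early stability does not guarantee later stability.
4. Repeated, lasting losses absent from SPC/E indicate probable damage. Examine those regions before reporting any motion.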